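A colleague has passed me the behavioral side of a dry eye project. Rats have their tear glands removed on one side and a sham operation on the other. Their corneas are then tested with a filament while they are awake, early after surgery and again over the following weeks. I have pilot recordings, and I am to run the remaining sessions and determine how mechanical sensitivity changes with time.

The early session is the one to watch, because at around a week the epithelium may have lost nerve endings. Such eyes can blink less than sham during a press and still blink readily when it ends. If I count every nearby blink, I could report hypersensitivity where the pressure response has dropped. A fixed interval from contact will not help, since what it includes depends on how long I hold the filament.

First I will settle timings on blinded pilot recordings, trying a one-second hold and a half-second release window. Neither is validated, and the window must be short enough to catch few spontaneous blinks. Sham eyes should respond to about half the presses, leaving room to move either way.

Then I will press each central cornea ten times, keeping tip and lids in view, and mark the frames of contact and departure. Closure starting between them counts as a pressure blink, including one that dislodges the tip. A fresh closure in the window afterward counts as a release blink. Each application becomes pressure only, release only, both or neither.

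With N valid applications, my primary score is 100 × (pressure only + both) / N. My release-only score is 100 × release only / N, and adding them gives the combined score. I will show all three at every time point, and compare responses with equally long unstimulated windows because dry eyes blink more unprompted.

If the primary score drops while the combined score climbs, I will describe reduced pressure responses with increased release blinking, and look at nerve density if tissue is available. Spontaneous blinking and capsaicin responses cannot settle it, as both can rise while the mechanical score falls.

The evidence for the reversal is slim, and its link to nerve loss is only correlational. I do not know what causes release blinks, so I will call them neither pain nor artifact.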